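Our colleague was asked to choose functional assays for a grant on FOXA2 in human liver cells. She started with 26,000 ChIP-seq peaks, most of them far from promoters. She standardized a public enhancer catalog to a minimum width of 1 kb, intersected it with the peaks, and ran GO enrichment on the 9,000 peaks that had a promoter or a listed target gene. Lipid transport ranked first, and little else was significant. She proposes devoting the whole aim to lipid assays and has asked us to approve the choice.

The choice of assays should wait for a reanalysis. The largest problem is that 17,000 peaks never reached the test. Absence from a target catalog usually says more about the catalog than about the peak, and removing so much binding weakens the ability to detect processes. Lipid transport may hold up, but the lack of other hits cannot justify narrowing the aim.

Those peaks should go to their nearest genes. Without that step, she has no reason to expect her analysis to outperform simple proximity. The listed targets are still worth using, because they capture regulation that bypasses neighboring genes.

The second problem is the widening. It lets peaks outside an enhancer inherit that enhancer's targets, and it degrades enrichment much more often than it improves it.

We recommend this revision.

1. Attach peaks lying within 5 kb of a start site to the nearest gene.
2. Rebuild the enhancer set from DNase hypersensitive sites and CAGE enhancers across cell types. Remove promoter windows and otherwise use the coordinates as supplied.
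3. Accept any link from direct ChIA-PET contacts, CAGE expression correlation or DNase signal correlation, permitting multiple genes per enhancer. Skip links based only on enclosure in a CTCF loop.
4. Attach each peak still lacking a target to the gene with the nearest start site. All 26,000 should now be accounted for.
5. Run Poly-Enrich on this complete map, so that the amount of sequence belonging to each gene is taken into account.
6. Select assays from the processes passing FDR < 0.05, with a proximity-only run alongside to show which choices depend on the links.

Since promoter peaks are included, the improvement over proximity alone may be small. The grant need not budget for new loop mapping to rank processes. If it later proposes deleting a specific enhancer, that target will require stronger evidence from liver cells.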